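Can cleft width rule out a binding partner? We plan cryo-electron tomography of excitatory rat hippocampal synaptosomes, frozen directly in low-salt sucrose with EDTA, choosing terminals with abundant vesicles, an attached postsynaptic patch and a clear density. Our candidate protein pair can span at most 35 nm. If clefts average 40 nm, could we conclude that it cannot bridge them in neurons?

Best answer: Your argument transfers a distance from a fragment to the structure it came from. Parts that hold together through isolation need not hold their original positions. Here the patch may sit farther from the terminal than the dendrite did, possibly because some adhesion molecules are lost, so you could reject a pair that fits perfectly well.

On limited evidence, clefts with open postsynaptic patches can reach about 40 nm against 31 nm in intact synapses, however good the density looks. Those with sealed postsynaptic compartments stay near 32 nm. Your cutoff falls between the classes.

Image both from the same preparations, classify each postsynaptic membrane before measuring, and report them separately. Check the sealed class against intact synapses, and if they agree, compare your 35 nm reach with that gap, measured between the facing membrane surfaces.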